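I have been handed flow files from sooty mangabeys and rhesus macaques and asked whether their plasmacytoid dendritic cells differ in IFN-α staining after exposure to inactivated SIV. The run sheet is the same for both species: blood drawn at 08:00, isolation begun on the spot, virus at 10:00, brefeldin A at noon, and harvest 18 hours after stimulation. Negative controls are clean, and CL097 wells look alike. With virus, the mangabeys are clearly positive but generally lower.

These percentages come from cytokine that builds up inside cells once export is stopped. Anything released earlier is invisible to me. Because mangabeys switch off IFN-α sooner than macaques, I would distrust a low mangabey value if secretion had continued for something like 8 hours. I would also hesitate if the tubes had sat around before isolation.

Here, though, 10:00 to noon is 2 hours, so the block arrived while the early response was strong. The blood did not wait either. I have no reason to repeat the experiment or blame the difference on a missed burst.

I will do the ordinary analysis. I will gate live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive events, set the IFN-α boundary from the negative controls, and calculate one percentage per animal. Then I will estimate the species difference with a confidence interval, showing individual points because mangabeys vary widely. If the difference holds, I will report that a smaller share of their cells stains positive under these conditions.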